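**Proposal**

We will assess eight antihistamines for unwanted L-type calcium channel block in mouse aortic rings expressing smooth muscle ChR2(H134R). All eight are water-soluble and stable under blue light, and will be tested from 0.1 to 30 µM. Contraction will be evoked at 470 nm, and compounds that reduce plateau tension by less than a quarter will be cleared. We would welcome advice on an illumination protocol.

**Review**

Most readers would ask whether light destroys the drugs, but their stated stability settles that.

My concern is that a persisting response will be taken to mean an untouched target. That inference fails wherever something else can support the response. A plant immune receptor, for instance, can still capture a pathogen protein after its recognition domain is deleted, because the remainder maintains the association. Here ChR2 could maintain contraction after the L-type channels are lost, and a true blocker would be cleared.

Under bright light, aorta develops nearly maximal force despite complete block, apparently because the opsin lets calcium in directly. Its cells also alkalinize during long exposures above about 0.1 mW/mm². Please derive the intensity from two light-response curves, with and without 1 µM nifedipine, spanning 0.01–7 mW/mm² in seven-minute exposures. Stay below the pH threshold and within the range where nifedipine removes at least 95% of tension. Run nifedipine with each batch, and dim further if substantial contraction survives it.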